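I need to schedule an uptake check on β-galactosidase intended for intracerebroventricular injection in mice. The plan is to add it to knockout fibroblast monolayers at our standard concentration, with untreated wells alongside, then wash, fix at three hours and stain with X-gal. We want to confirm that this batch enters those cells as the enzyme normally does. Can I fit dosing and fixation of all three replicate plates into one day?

Endogenous activity could give misleading colour, but the untreated wells will reveal any.

A single reading after a short wait does remind me of Campylobacter typing, where slow hydrogen sulfide producers are called negative on a deadline that suits fast ones. This very enzyme invites that mistake in the brain, where hippocampal neurons stain only at about 48 hours after injection and an earlier blank looks like failed delivery.

But the mistake needs a slow case judged on a faster one's schedule, and I have none. I'm scoring fibroblasts, bathed directly in enzyme, at a time by which fibroblasts are known to stain, and I'm claiming nothing about neurons.

One day will do. I'll dose all three plates in the morning, fix each three hours later and stain them together.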